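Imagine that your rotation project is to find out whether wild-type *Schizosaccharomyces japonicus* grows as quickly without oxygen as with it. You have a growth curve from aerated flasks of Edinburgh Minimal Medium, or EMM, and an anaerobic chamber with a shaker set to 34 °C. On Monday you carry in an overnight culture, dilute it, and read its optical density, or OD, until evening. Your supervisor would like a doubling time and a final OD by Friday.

A number taken from Monday's readings could pass off growth on stored lipids as sustained anaerobic growth. Those cells made sterols and unsaturated fatty acids while they had air. Even *S. pombe*, which requires oxygen, manages a few divisions after transfer.

Now, *S. japonicus* really can carry on without added sterols, because it uses hopanoids. In EMM at 37 °C, it can roughly keep pace with aerobic cultures. But not every laboratory reports growth in EMM, and we do not know why. Blaming temperature would be a guess. So you find out what happens in your chamber, at your 34 °C.

Begin with two aerobic overnights at 30 °C, one in EMM and one in yeast extract with supplements, called YES. Next comes the step to remember. Inside the chamber, inoculate each into its own medium, purged of oxygen, and let it reach the end of exponential phase. Your experimental flasks start from those precultures.

Run both media in air as well. Anaerobic YES serves as your positive control. Your negative control is *S. pombe*, or *S. japonicus* lacking squalene-hopene cyclase. Should either keep multiplying, look for oxygen.

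What if EMM works in air, and YES works in the chamber, but EMM in the chamber does not? That points to the medium under your conditions. Use YES, or the tested defined recipe. Take yeast nitrogen base without amino acids and add 2% glucose, 14.7 mM potassium hydrogen phthalate, 15.5 mM disodium hydrogen phosphate, 93.75 mg/l adenine, and 75 mg/l each of uracil, histidine and leucine. Include everything, even for prototrophs. Ergosterol and Tween 80 are unnecessary.

Finally, follow the whole curve, from lag to plateau. Fit the straight portion of ln(OD) against time, and divide ln(2) by its slope. For a precise comparison, count cells too, since their dimensions change without oxygen.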